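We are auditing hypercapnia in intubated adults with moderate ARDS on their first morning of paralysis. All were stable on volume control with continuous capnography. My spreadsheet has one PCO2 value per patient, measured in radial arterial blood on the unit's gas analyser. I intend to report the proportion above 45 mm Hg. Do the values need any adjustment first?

No adjustment is needed. Underestimation arises when ordinary end-tidal CO2 stands in for arterial PCO2. In that situation, a 10-second end-inspiratory hold followed by a 4-second expiration can close the average gap in stable, passive patients. Your values came from arterial blood, so they have no such gap to close.

Go ahead as you intended. Count the patients above 45 mm Hg, divide by the number measured, and report the proportion with a 95% binomial confidence interval. State how many eligible patients had no sample that morning.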